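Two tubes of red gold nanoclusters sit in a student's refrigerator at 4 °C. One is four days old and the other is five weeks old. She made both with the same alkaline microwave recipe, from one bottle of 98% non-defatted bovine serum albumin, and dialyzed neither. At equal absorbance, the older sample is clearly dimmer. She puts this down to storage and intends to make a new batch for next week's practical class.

**Question 1. When can the starting protein explain unequal brightness?**

It can do so when preparations use different grades. Less pure albumin gives noticeably weaker emission, and albumin stripped of fatty acids gives slightly weaker emission. In the latter case, six palmitic acid molecules per protein lift the quantum yield by approximately a quarter, even if added just after the clusters form.

**Question 2. Does that explanation fit these tubes?**

It does not, because both came from one bottle of pure albumin with its fatty acids intact. Their templates were the same, while their ages differ. Refrigerated, undialyzed clusters are brightest at about four days and fade to roughly half over a month. Her interpretation is sound.

**Question 3. What should she do for the class?**

She should repeat her recipe with the same powder about four days beforehand and refrigerate the product. She has no reason to change grades or add lipid. To follow the fading herself, she can read a fixed dilution weekly, exciting at 280 nm and integrating the band around 650 nm.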